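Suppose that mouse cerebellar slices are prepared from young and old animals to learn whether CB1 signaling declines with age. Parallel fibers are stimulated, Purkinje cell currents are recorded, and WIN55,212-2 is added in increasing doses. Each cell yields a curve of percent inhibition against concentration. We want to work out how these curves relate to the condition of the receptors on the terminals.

Let the signal be S = efficacy × functional receptors × occupancy, with inhibition proportional to S/(1 + S). Large S saturates the response, hiding losses, whereas small S tracks them. Therefore, compare curves for the partial agonist THC and endogenous 2-AG between ages, stimulating at 0.1 Hz. Weaker responses indicate impairment despite normal WIN results.

This model predicts that simple receptor loss shifts WIN rightward, yet even its EC50 can hold while endocannabinoid signaling nearly vanishes. Coupling might change selectively, so infer function rather than number. Laboratories disagree on this pattern, so test it in your slices.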